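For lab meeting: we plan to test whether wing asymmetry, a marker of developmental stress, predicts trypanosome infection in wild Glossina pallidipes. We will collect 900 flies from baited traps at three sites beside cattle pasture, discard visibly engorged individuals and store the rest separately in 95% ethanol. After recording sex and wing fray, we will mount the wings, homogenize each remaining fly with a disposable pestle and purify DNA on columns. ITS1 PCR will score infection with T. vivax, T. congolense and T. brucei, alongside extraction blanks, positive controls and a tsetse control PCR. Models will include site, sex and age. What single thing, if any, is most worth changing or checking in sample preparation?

The analysis needs a positive PCR to mean an infected fly, and a negative to mean an uninfected one. False negatives are reasonably well covered. Ethanol preserves DNA, columns remove most inhibitors, and the tsetse control will reveal failed extractions. Separate storage, disposable pestles and blanks address carryover between flies. Wing wear could mimic asymmetry in older flies, which are also more often infected, but fray is recorded and age is modelled.

That leaves trypanosome DNA that is really in the fly without representing an infection. These flies are caught beside cattle, which can carry all three species. Most ingested trypanosomes fail to establish, yet their DNA can remain detectable in the gut for days, and the multicopy ITS1 target needs very little template. Discarding engorged flies removes only the freshest meals. Baited traps do favour hungry flies, but tsetse feed every few days, so even a flat abdomen can hold residue from the last host.

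A whole-body homogenate would score such a fly as infected while every control behaved perfectly. Because established infections are usually uncommon, these flies could make up a substantial share of positives, depending on prevalence in local hosts. The hypothesis concerns susceptibility, so counting mere exposure would dilute a real association, and sampling 900 flies would not remove that bias.

Anatomy offers a practical separation. Meal residue lies mainly in the abdomen, whereas T. vivax and mature T. congolense occupy the mouthparts, and mature T. brucei occupies salivary glands that run through the thorax. Testing the front of the fly sacrifices midgut-only infections and some gland tissue, and may still catch traces of a recent feed, but it tracks established infection much more closely.

The change most worth making is therefore to remove the abdomen with a clean blade before homogenizing, and to score infection from the head, proboscis and thorax. Otherwise, blood-meal DNA poses a real risk of masking the association being sought.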